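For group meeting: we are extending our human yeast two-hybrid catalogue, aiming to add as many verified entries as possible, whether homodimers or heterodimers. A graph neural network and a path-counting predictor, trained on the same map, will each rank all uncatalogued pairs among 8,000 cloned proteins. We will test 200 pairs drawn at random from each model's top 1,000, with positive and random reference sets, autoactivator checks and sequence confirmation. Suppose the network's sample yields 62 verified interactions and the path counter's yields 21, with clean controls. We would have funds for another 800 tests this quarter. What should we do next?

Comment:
We would be comparing hit rates of 31% and 10.5%, and with 200 pairs apiece that gap is far beyond sampling noise. The first thing to ask is whether the rate carries forward. Had we tested each model's very best pairs, we would expect a decline further down the ranking. But we drew at random from the top 1,000, so our sample speaks directly for the network's remaining 800, which is also what we can afford.

The harder question is where its advantage comes from. Path counting was built to link two different proteins through their neighbours, whereas a network that scores similarity between learned representations can favour pairing a protein with itself. Self-pairs tend to verify far more often than arbitrary pairs, so homodimers could explain much of the lead. That would matter if we were claiming that one model is better at finding new partners. Our catalogue counts both kinds, though, and the untested pairs should contain about the same mixture as the sample. Removing self-pairs would only discard entries we want.

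We might also be seeing a preference for hubs, or for proteins that simply behave well in yeast. Autoactivation and mistaken clone identity would make such hits worthless, but we have checked both, and the reference sets are clean. A verified interaction involving an already well-connected protein still adds an entry.

Could splitting the budget do better? The path counter may find different biology, but each test moved to its list costs about 0.2 expected interactions. Pairs that both models favour are already on the network's list, and another comparison round is very unlikely to reverse a threefold difference.

We should spend the 800 tests on the rest of the network's top 1,000, using the same verification pipeline. We expect about 250 new entries, plausibly 190 to 305, against roughly 85 from the path counter's remainder. The exact yield is uncertain, but we can be very confident in the choice.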